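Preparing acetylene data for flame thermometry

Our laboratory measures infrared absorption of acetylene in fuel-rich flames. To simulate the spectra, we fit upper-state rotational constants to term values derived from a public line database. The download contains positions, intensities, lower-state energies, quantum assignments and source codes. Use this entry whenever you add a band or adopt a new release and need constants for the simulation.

1. Trace the parent list through the source codes, setting aside incomplete assignments and flagging purely calculated positions. Those positions should not enter an empirical fit.

2. Pair lines by exact lower state, wavenumber within 0.005 cm⁻¹ and intensity within a factor of two, ignoring branch, upper J and upper parity. This matters most, because otherwise sound records can carry wrong P/Q/R letters in bulk. Fitting them directly puts energies at the wrong J, about 2.4J cm⁻¹ off per step.

3. Use matching temperature and abundance conventions, and vary the tolerances, since pairs must be unique and stable.

4. Count agreeing, differently labelled and unmatched lines. The fault is not established for acetylene, and a negligible rate lets you keep the labels.

5. Settle conflicts by finding the trusted, allowed upper level at lower energy plus wavenumber. Check raw records for parsing slips, then amend branch and parity, retaining the originals for traceability.

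6. Group on the repaired labels without a wavenumber cutoff, so that real discrepancies remain visible. Compare residuals before and after, because label errors should vanish for strong and weak lines alike.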